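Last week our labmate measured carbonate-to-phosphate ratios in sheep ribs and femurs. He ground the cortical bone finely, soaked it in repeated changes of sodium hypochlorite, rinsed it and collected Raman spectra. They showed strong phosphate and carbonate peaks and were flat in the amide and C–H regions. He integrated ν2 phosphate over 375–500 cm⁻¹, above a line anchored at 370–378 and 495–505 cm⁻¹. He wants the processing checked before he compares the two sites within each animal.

His integration is sound for these samples. What a reviewer looks for with ν2 in bone is the organic shoulder at about 380–410 cm⁻¹. When matrix is present, that feature enlarges the apparent phosphate area and pulls the carbonate ratio down, so it needs its own Gaussian in a fit. Here the hypochlorite has stripped out the protein, as the flat amide and C–H regions confirm. The area he measured belongs to the mineral, and an organic component would have nothing real to describe.

He can keep his baseline and his existing areas. The next step is to divide carbonate by ν2 for each spectrum, average the ratios for each bone, and subtract the femur value from the rib value for each sheep. He should report the mean paired difference with its confidence interval, using the number of animals as the sample size.

The write-up should state the hypochlorite treatment and list the ν1 phosphate widths, so readers can see whether the two sites have similar crystallinity.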